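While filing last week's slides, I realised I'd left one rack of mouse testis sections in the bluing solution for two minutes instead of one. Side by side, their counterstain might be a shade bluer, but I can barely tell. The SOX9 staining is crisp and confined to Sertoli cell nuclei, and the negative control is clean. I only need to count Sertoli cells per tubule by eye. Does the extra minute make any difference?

No, the extra minute makes no difference to your counts, and you can use that rack along with the others.

Bluing simply shifts the haematoxylin already in the section from reddish purple to blue. Once that change is complete, another minute does very little, and one to two minutes is an ordinary time anyway. It doesn't affect the DAB or change which nuclei are SOX9 positive. Crisp Sertoli nuclei and a clean negative control are just what you need for counting by eye, so note the time in your lab book and carry on.

For the counting itself, the usual habits are enough:

- Score round or nearly round tubule cross-sections, since oblique cuts inflate the number per tubule.
- Count about 20 to 30 tubules per mouse, spread across the section, and average them to give one value per animal.
- Code the slides and keep one rule for small nuclear fragments throughout.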